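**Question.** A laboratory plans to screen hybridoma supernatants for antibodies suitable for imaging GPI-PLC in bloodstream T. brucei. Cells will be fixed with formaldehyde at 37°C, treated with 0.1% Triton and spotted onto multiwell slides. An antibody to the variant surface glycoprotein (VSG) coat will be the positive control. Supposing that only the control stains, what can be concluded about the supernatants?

**Model answer.** The screen judges probes on the assumption that their target is exposed. When something sits over a binding site, even a good probe reports little. One antibody to the blood protein ApoE, for example, performs poorly until sialic acid sugars are trimmed away, possibly because they screen its site.

Here GPI-PLC lies beneath VSG, so useful clones could be discarded for want of access. The control cannot reveal this, because VSG is outermost. Indeed, fixation at 37°C abolishes GPI-PLC staining, probably by cross-linking the coat above it, and Triton removes lipid while leaving linked protein. Nothing can be concluded about the supernatants.

Keep the clones and rescreen on cells chilled before fixation. Dilute into five volumes of ice-cold, glucose-containing buffer, pellet and wash at 4°C, and fix in 3% formaldehyde at 0°C for 10 minutes. Stain ISG-70, another protein under the coat, to confirm access, and test any positive supernatants on a GPI-PLC null mutant.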